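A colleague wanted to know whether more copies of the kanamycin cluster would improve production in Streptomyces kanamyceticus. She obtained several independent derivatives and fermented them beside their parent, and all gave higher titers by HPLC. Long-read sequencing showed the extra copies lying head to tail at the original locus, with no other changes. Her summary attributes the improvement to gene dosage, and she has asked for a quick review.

Her reading is sound. Dosage becomes doubtful when an added cluster sits elsewhere, such as the ΦC31 site, because a new location alone can sometimes provide the whole gain. Labs differ on that effect, so anyone with such a strain should check it against one carrying only the relocated copy.

Her extra copies, however, lie in tandem at the original locus. Their number rose while their chromosomal neighborhood stayed essentially the same, so she needs no relocation control. She should report the titer distributions with the copy numbers and keep her conclusion.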